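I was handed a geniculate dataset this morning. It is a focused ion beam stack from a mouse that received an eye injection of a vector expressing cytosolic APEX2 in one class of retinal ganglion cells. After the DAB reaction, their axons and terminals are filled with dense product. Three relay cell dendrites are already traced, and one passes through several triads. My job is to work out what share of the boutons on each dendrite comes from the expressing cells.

These images arise because ganglion cells make the enzyme, it spreads down their axons, and it deposits product inside their terminals. A filled bouton therefore tells me which cells it came from.

The triads make me think briefly of F2 boutons, the terminals on interneuron dendrites. They can be as large as retinal boutons and have similarly pale mitochondria, which may inflate a count based on appearance. The evidence for that is thin and inconsistent between labs, so with an unlabeled stack I would check by scoring identified interneuron terminals blind. Here, the enzyme made in the eye decides every call, and an F2 bouton will be unfilled. I have no reason to hunt for incoming synapses or trace each parent.

I will list all N boutons on each dendrite, confirm the L filled ones across neighboring sections, and report L/N by branch order and dendrite type. I will describe this as the share from expressing cells, since unfilled boutons will include terminals of other ganglion cells. I can start counting today.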